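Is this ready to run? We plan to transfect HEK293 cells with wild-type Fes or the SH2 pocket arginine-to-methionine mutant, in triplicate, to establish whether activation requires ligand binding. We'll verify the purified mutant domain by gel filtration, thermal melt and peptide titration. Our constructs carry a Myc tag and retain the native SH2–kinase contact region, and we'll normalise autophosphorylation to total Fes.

Your controls cover the function you mean to remove and the overall fold, but the same domain has another function that you assume will survive. When two processes rely on one component, an intervention against either can hit both. Immunologists meet this when they deplete Sec22b to block a delivery route in dendritic cells: endosomes that aid antigen presentation can also disappear, possibly through misrouting, while routine markers look normal.

Your melt and gel filtration resemble those markers, and the surface that activates the kinase is what they miss. You could end up reporting a requirement for ligand when some or all of the defect comes from that surface.

I would add one experiment first. This mutant stays folded, yet signals from two critical interface residues shift with no ligand present. Whether that weakens the contact in whole Fes is unsettled. Collect ligand-free ¹H-¹⁵N HSQC spectra of your wild-type and mutant domains in identical conditions, compare them residue by residue, and mark the changes on the active-state interface. If they extend there, claim only that activity needs an intact pocket, which appears coupled to the interface, and screen other pocket substitutions for a cleaner tool.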